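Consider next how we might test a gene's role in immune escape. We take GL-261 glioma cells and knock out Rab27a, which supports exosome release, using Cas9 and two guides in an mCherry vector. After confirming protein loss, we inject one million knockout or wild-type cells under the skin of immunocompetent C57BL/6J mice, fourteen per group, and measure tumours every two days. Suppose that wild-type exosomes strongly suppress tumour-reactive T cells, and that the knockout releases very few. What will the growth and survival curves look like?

Let's follow a knockout cell into the mouse. It is harvested, waits in a syringe and lands under the skin, just as a wild-type cell does. Its edit is permanent, so when tumour-reactive T cells arrive a week or so later, it still releases few exosomes. On our premise, it has lost an important defence.

Could it simply divide more slowly? Rab27a mainly serves secretion and is generally dispensable for division, so we would expect any intrinsic defect to be modest beside the loss of strong immune suppression. Comparing growth in culture and in T-cell-deficient mice would check that.

Could it look more foreign? Cas9 and mCherry can provide antigens if they persist, which would exaggerate the gap. Transient delivery largely removes that concern, while stable expression calls for a matched non-targeting vector control. Neither possibility reverses our prediction.

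We therefore expect wild-type tumours to grow progressively, while knockout tumours may start similarly but lag from roughly the second week, with some possibly regressing. The knockout survival curve should shift to the right, with mice reaching the humane endpoint later and perhaps some remaining tumour-free.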